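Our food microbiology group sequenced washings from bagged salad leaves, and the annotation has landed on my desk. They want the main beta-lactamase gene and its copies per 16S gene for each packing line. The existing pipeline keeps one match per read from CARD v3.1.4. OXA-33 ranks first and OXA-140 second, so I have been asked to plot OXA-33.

The reference lengths make me pause. OXA-33 is 768 bp and OXA-140 is 705 bp, and both sit without a mismatch inside the 831 bp OXA-4. These two rows probably describe one gene whose reads were divided by tiebreaks. Plotting only the leader could leave out a large share of it.

My first task is to verify that containment by aligning every family member in our database. If another allele also contains an entry, it stays on my shortlist. I cannot just write OXA-1 because it is well known, when the references point to OXA-4.

Next I will assemble each washing separately and compare predicted genes with complete references. I will accept OXA-4 only if the whole gene distinguishes it and the mapped reads give even coverage and agree at the informative bases.

For the plot, I will count each read once against that gene and use (gene reads / 831) / (16S reads / 16S length). The caption will give the family, the supported allele and both original labels.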